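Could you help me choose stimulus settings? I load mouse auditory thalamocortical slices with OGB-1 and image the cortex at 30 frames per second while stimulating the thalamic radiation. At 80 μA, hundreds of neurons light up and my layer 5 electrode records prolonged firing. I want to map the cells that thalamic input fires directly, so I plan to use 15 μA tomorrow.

That prolonged firing marks UP states, network bursts that often ignite at lower currents than direct spiking does. Turning down to 15 μA would probably lose your targets too. Evidence for this ordering is limited, so check it with an intensity series.

Find a current at which four pulses at 40 Hz reliably evoke UP states in normal ACSF. Keep it while washing in high-divalent ACSF (4 mM CaCl₂, 4.2 mM MgCl₂, no phosphate or sulfate). Map in that solution once UP states are gone and you have confirmed that the early field potential is unchanged.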